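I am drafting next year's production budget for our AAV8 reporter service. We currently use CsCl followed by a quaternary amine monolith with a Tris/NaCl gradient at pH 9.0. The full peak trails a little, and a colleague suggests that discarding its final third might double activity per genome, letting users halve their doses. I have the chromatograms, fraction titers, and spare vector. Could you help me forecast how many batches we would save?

Budget for no savings at present. Your traces cannot yet tell you how much weaker material there is. AAV8 preparations can include full capsids with the VP1-unique region (VP1u) exposed, which have normal density and only slightly increased deamidation. In your magnesium-free gradient they overlap the good particles, so the proposed cut would discard both.

Get the inputs for your forecast this way.

1. Add the missing selectivity with 10 mM MgCl₂ in a starting buffer of 20 mM Tris-HCl, pH 9.0, 1% sucrose, and 0.001% poloxamer 188. Prepare the same solution with 1 M NaCl for elution. Although 2 mM magnesium can serve for AAV9, it has not been validated for AAV8.
2. Lower the spare vector's conductivity by diluting it in starting buffer without magnesium. Condition and wash the column with the complete recipe.
3. Apply a linear gradient ending near 250 mM NaCl, followed by a strip. Look for a distinct peak behind the main full one. Should it remain merged, scout 2, 5, and 10 mM magnesium at small scale.
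4. Divide the fractions at the valley, neutralize them immediately, and titer their genomes. UV area is unsuitable because empties can also elute late.
5. Verify unchanged elution conductivity on a second injection. Confirm exposure by VP1u antibody binding to intact particles, with a 60°C, 15-minute treatment providing the positive control.
6. Obtain dose-response curves for both fractions at matched genome inputs. This is essential, as the potency difference rests on borderline evidence from a single cell line.

Let f equal late genomes divided by main plus late genomes, and r equal late potency divided by main potency. With additive activity, the new dose is the old dose multiplied by 1 − f(1 − r). If about a sixth of genomes are late, doses fall by a sixth at most.

You also retain only 1 − f of the genomes, so doses per batch change by (1 − f)/[1 − f(1 − r)], which cannot exceed one. Users may get somewhat better vector, but you will need at least as many batches.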